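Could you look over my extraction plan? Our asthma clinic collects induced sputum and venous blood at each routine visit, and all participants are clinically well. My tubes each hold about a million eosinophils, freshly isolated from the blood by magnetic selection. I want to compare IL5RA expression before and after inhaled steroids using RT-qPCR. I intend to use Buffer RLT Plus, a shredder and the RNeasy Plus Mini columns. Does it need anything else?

Your plan is suitable as it stands. An extra step would matter if you were extracting the sputum cells, because those pellets carry bacteria that probably withstand ordinary lysis. Their DNA can get past the gDNA eliminator, so such samples benefit from 5 minutes of vortexing with 0.5 and 1.0 mm ceramic beads before that column.

Your eosinophils came from the blood of well people, so there is no bacterial population to break open.

Lyse each pellet promptly in 350 µL of RLT Plus with beta-mercaptoethanol, since eosinophils are rich in RNases. Spin the lysate through the shredder and then the gDNA eliminator. Add an equal volume of 70% ethanol to the flow-through, then bind, wash and elute as the kit directs.

Measure concentration and integrity in the normal way, and reverse transcribe equal amounts. Process each participant's two visits together, include a control without reverse transcriptase, and normalise IL5RA to reference genes that stay stable under steroid treatment. You do not need beads or routine DNase digestion.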